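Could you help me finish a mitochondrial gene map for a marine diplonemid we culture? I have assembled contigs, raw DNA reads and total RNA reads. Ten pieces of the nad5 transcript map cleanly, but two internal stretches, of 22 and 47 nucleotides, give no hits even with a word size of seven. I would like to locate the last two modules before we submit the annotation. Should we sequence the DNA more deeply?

Hold off on sequencing, because both stretches may lie right beside your existing hits. Dense substitution editing near diplonemid junctions cuts alignments short and can defeat even small search words. Treat each gap separately.

1. In transcript orientation, take the DNA following the upstream hit and preceding the downstream hit. About 65 bases each will do.
2. Convert G to A and T to C in both DNA and cDNA, then extend each hit without gaps.
3. Restore the letters. Differences should be genomic A to cDNA G (A-to-I) or genomic C to cDNA T (C-to-U). An extension of just a few bases proves little.
4. Consider any remaining junctional T run as appended uridines.
5. Where the extension fits, lengthen the existing module, list edits and added uridines separately, and flag ambiguous boundaries.

Confirm by remapping RNA with an editing-tolerant aligner and excluding variants with your DNA reads. If neither flank fits, search all contigs and raw reads with the same tolerance. True mini-modules remain possible, but leave the stretch unassigned until you find its source.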